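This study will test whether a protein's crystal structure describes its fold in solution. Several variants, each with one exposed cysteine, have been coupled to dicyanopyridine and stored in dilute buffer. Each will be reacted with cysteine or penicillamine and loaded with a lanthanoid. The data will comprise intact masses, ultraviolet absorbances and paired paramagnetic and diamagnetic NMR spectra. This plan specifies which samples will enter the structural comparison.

Only samples with both nitriles converted will be analysed. Overnight incubation will not count as evidence of completion, because millimolar aminothiol, although adequate for related ligations, tends to give one addition with salt and none without it.

All conjugates will therefore receive 300 mM NaCl together with 0.5 M aminothiol. Reactions will run for 30 minutes at 25 °C and pH 7.5, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP.

The number of condensations will be calculated as (total mass gain − 127)/104 for cysteine, substituting 132 as the divisor for penicillamine. Any value below two will first prompt a check of salt and aminothiol concentrations. Since the salt effect is poorly quantified, sensitive variants will undergo time courses at several levels of each.

Accepted samples will then enter low-salt buffer and receive about 0.6 metal ions per tag. Concentrations at 280 nm will allow for tag absorption of 6850 M⁻¹ cm⁻¹ with cysteine or 5400 with penicillamine. The resulting pseudocontact shifts will be fitted to the crystal coordinates.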